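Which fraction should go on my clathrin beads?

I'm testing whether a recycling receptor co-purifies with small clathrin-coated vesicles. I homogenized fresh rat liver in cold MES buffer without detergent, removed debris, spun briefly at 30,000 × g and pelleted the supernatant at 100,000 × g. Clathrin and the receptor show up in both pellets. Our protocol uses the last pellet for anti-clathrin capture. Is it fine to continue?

A hurried answer borrowed from plant work would wrongly redirect you to the 30,000 × g pellet. That fraction is favoured for effectors in infected leaves, where slow coat shedding probably lets clathrin pull down larger endocytic compartments. You have rat liver, where uncoating is rapid, and your target is the small vesicles that still have coats. Continue with the 100,000 × g pellet. Resuspend it in your cold buffer, split it between anti-clathrin and control IgG beads, and blot the eluates for receptor and clathrin. Enrichment over IgG supports association.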